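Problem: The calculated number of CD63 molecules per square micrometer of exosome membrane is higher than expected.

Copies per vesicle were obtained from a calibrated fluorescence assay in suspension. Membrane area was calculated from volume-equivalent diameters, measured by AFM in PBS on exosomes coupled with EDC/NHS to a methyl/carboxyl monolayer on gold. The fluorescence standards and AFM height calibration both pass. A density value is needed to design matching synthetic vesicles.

Suspect the attachment surface. It can roughly halve diameters, inflating density about fourfold. Volume-based sizing offers no protection if vesicles rupture or mainly small ones bind.

Repeat the imaging on poly-L-lysine/glutaraldehyde mica, which usually anchors more exosomes with less collapse. Apply 0.01% poly-L-lysine, 0.2% glutaraldehyde and amine-free sample in turn, for 30 minutes each, rinsing with PBS every time. Image in buffer.

Evidence for this remedy is narrow, so verify the new diameters d by electron microscopy. Only then divide mean copies per vesicle by the mean of πd².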